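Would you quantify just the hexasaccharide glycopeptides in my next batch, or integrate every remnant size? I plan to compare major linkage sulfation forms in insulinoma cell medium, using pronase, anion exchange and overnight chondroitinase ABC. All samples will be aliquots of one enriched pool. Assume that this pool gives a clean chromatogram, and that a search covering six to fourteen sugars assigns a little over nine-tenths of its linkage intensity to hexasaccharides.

The hexasaccharides will serve. They become misleading when nucleic acids carried through anion exchange inhibit the lyase, which can leave insulinoma preparations dominated by octasaccharides. That calls for nuclease, heating and washing before digestion.

Your search could have found those longer forms, yet it puts about nine-tenths of the signal at six sugars, and your chromatogram is clean. Digestion is therefore working in this pool. Extra cleanup would take three hours and could lose short chains. Keep your protocol and base the sulfation comparison on hexasaccharides.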